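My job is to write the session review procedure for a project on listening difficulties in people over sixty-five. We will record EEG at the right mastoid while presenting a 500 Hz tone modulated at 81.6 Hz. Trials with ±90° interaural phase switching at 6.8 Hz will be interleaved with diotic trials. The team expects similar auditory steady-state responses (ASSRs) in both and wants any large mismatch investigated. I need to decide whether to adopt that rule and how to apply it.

The usual approach is to expect equal ASSRs from equal envelopes, and its weakness is that the envelope isn't always all that matters. With 40.8 Hz modulation, switching at 6.8 Hz produces a larger average measured ASSR than the diotic control, so the rule can cast suspicion on good data.

Our modulation, though, is 81.6 Hz. The switch rate still divides into it evenly, but at this rate switching makes no detectable group difference. Our carrier, phase shift, recording site and age group are also the ones for which that holds. The team's expectation is reasonable, and I can write an ordinary review procedure.

1. I'll process both trial types identically, using the same artifact threshold and epochs containing whole numbers of modulation and switching cycles. Five seconds will do.

2. I'll measure the amplitude at 81.6 Hz and estimate noise from nearby bins, leaving out multiples of 6.8 Hz. The ASSR must stand well clear of that noise before a comparison means much.

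3. I'll judge each difference against the variability between repeated blocks of the same condition. Similar group averages don't imply identical numbers for every person, so only a gap well beyond that scatter earns a flag.

4. For flagged sessions, I'll compare noise, rejection rates and the number of retained epochs between conditions. Then I'll check mastoid contact, earphone seating, triggers and stimulus files, and look for bursts of jaw or neck activity.

5. Where I find a fault, I'll correct it and repeat the affected blocks, or exclude them under criteria fixed in advance.

6. I'll apply our normal noise limits to unflagged sessions too, since a problem affecting both trial types could leave them in agreement.

There is no reason to alter the stimulus. I'm adopting the team's rule, and we will investigate large mismatches as potential recording problems.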